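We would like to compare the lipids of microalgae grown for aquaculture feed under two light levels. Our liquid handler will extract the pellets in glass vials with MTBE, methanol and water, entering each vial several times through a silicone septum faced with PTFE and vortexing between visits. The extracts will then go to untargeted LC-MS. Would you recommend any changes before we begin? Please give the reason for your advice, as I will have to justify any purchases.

That silicone backing matters: repeatedly pierced and vortexed with MTBE, such septa release intense polysiloxanes. The source is established, but the route isn't. MTBE may wash silicone exposed by punctures, or siloxanes may escape at the edges or ride on the needle. Removing the silicone helps regardless, and plain PTFE discs cut the peaks more than 100-fold. Compare both closures in full-procedure blanks, watching ions 74.019 Da apart. If discs lower them sharply, buy discs and a conical side-port needle to avoid coring, and check evaporation by weighing, because discs don't reseal.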